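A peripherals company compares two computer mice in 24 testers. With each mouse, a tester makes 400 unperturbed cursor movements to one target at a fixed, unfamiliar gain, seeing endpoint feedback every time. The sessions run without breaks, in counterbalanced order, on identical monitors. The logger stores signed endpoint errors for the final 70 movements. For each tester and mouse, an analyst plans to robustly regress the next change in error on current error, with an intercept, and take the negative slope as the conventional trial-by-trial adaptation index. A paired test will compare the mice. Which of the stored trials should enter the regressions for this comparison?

Start with what the unfamiliar gain does besides setting the task. It makes people learn, so their early errors tend to be large and to shrink steadily. Mixing that trend with later, settled behaviour would change the slope. Here, though, the first stored movement comes after 330 practice movements to a single target, with feedback every time. Initial learning should be long over, and the same goes for carryover from the previous mouse. Dropping the first few stored trials would gain nothing, because the start of logging is not an event for the tester.

Next consider the lack of breaks. Tiredness could make late movements drift or become more variable. However, both mice are measured at the same point in their sessions, and counterbalancing spreads the extra tiredness of going second across them. Nothing stated suggests a point at which to cut. The intercept handles a steady aiming bias, and robust regression limits the influence of occasional slips, so large errors need no removal by hand.

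The error itself also does two jobs, since it is the predictor and is subtracted to calculate the next change. Pure random scatter would therefore give an index near one, even without any correction. This is why the conventional index is not a pure learning rate. It is a property of the chosen measure, though, and no selection of trials would remove it. You can still compare that index between mice.

Finally, think about how much information you have. Seventy movements give 69 consecutive pairs, enough for a usable but noisy slope. A shorter window would add noise and small-sample bias, while equal windows keep the paired comparison even.

Use all 70 stored trials, movements 331 to 400, for every tester and mouse. Fit each regression to its 69 consecutive pairs and run the paired test as planned. I am confident that this window suits the comparison.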